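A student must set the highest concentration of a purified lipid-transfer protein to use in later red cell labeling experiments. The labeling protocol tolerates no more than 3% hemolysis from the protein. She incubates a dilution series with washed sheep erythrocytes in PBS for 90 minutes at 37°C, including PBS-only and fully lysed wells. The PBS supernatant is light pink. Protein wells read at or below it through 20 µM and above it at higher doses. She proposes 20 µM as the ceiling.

**Question 1. Do her readings justify that ceiling?**

They do not. Washed erythrocytes can lyse in PBS alone, and adding protein can suppress this background. At 20 µM, damage caused by the protein may simply have replaced the damage it prevented. The true 3% crossing could lie at a lower dose.

**Question 2. How should she find the ceiling?**

She should repeat the series, pairing every dose with equimolar BSA in the same buffer, plus an equal-mass control if the proteins differ greatly in size. PBS, full-lysis and time-zero samples belong in the same run. Using each dose's own BSA absorbance, she calculates percent hemolysis as 100 × (A_protein − A_BSA) / (A_full − A_BSA). Her ceiling is the highest tested dose before this value exceeds 3%.

**Question 3. What should she check before relying on the new value?**

She should compare PBS with BSA, because their gap, as a fraction of full lysis, approximates the original error. If they agree, her first ceiling may stand. If a small excess over BSA decides the matter, she should confirm that it grows with dose and persists against another inert protein, since proteins differ in how well they protect.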